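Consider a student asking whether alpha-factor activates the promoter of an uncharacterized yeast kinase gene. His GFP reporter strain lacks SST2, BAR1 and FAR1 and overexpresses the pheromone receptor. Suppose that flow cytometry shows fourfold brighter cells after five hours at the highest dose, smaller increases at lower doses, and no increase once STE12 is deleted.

**1. Has he demonstrated promoter activation?**

No. Pheromone can increase reporter per cell about three- to fourfold in sensitized yeast, independently of the promoter.

**2. Don't his titration and deletions exclude that?**

They do not. The general increase is also dose-dependent, requires Ste12, and persists without Far1.

**3. What should he measure?**

He should calculate N = (fluorescence − treatment-matched autofluorescence)/side scatter on linear scales, then N(treated)/N(untreated), for his reporter and matched constitutive reporters. A ratio clearly exceeding one, with controls near one, suggests induction, which he should verify by measuring mRNA.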